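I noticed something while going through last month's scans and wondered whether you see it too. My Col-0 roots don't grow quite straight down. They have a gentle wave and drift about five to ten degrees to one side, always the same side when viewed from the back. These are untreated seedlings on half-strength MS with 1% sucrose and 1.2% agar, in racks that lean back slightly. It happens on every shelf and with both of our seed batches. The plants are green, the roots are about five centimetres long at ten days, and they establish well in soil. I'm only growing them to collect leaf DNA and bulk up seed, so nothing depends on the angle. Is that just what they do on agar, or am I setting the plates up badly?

That's just what Col-0 does on agar, and your setup sounds fine. The wiggle is called waving and the sideways drift is called skewing. On a plate that leans back, gravity presses the root tip against a surface it can't easily penetrate, which encourages waves. The tip also twists slightly as it grows, with a built-in handedness, so the drift goes the same way on every shelf and with both seed batches.

Five to ten degrees is ordinary for Col-0, and green seedlings with five-centimetre roots at ten days are doing well. There's nothing to change for leaf DNA or seed bulking, so carry on and move them to soil at around seven to ten days, before the roots tangle.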